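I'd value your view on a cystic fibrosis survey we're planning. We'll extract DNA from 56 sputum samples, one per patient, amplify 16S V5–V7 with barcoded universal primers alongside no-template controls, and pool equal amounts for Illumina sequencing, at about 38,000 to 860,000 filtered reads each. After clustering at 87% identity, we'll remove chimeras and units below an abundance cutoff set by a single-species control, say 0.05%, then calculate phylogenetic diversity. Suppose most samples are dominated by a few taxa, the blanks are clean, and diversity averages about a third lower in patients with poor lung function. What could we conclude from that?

Consider what a bacterium goes through on its way to your sequencer. It is coughed up, meets saliva and air, and waits in a pot before freezing or extraction. An anaerobe may die during that wait, but its DNA remains measurable, while Pseudomonas could keep dividing if left warm for hours. To create your result, that growth would have to be substantial and concentrated in samples from sicker patients. With prompt chilling and common handling, that is unlikely.

Its DNA then competes for reads, so might a rare organism simply be missed in the shallower libraries? Your depths vary more than twentyfold, but even at 38,000 reads, a unit at the 0.05% cutoff should yield about 19. It will almost never be absent, although borderline units will fall on either side of the threshold. Deeper libraries mostly add units that you discard anyway. Losing a third of the phylogenetic diversity would require much poorer sampling, concentrated in one group, so depth is not a credible explanation. Subsampling to 38,000 reads would confirm this easily.

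That same organism can also fall below 0.05% because a neighbour has multiplied, without declining itself. This could contribute appreciably where one taxon dominates, but it still reflects a real change in community structure. It only limits any claim that lineages have disappeared.

You could conclude that poorer lung function is associated with lower sputum bacterial phylogenetic diversity, by about a third among lineages above your cutoff. Clean blanks make reagent contamination an unlikely explanation. The finding applies to broad groups, since 87% clustering merges species and often genera. With one sample per patient, you could not say that low diversity causes decline, because age, cumulative antibiotic treatment and advanced disease could all narrow the community.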